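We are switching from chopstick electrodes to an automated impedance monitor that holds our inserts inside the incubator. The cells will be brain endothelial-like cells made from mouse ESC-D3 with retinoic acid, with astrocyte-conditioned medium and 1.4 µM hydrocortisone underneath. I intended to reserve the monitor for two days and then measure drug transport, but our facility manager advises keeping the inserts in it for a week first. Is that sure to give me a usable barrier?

Yes, these cells tighten over that week when set up properly, and changing the instrument does not change their pace. If you stop after two days, you will test an unfinished barrier. Resistance is still under half its final value on day 3 and levels off near 400 Ω·cm² around day 7. Fluorescein permeability is low on this schedule, though there has been no direct comparison with transport assays at 48 hours.

Waiting cannot replace the right preparation. Keep 10 µM all-trans retinoic acid present during endothelial differentiation and on the inserts, or resistance will reach only about 100 Ω·cm². Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which gives roughly double the resistance of laminin-511. Seed 1 × 10⁶ cells/cm² and replace the medium daily.

Give one monitor position to a coated insert without cells, and make sure its resistance is subtracted. Reserve the instrument through day 10, since days 5–10 are workable. Run transport on day 7 or 8, using inserts that have levelled off at 300 Ω·cm² or more.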